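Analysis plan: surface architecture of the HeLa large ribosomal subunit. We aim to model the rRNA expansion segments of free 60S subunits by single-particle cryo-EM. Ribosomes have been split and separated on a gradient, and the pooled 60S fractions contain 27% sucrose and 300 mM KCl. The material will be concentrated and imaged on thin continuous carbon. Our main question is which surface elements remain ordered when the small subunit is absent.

Sucrose will be retained throughout. Removing it would improve contrast, but free subunits can then aggregate or lose peripheral order, mimicking the effect we want to measure.

The pool will be diluted once, sixfold, to 12% sucrose and 100 mM KCl. Each diluent concentration equals (6 × target − pool)/5, giving 9% sucrose and 60 mM KCl, in 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. After ultrafiltration to about 2 µM, the stock will be diluted tenfold into sucrose-free grid buffer just before plunging, leaving 1.2%. Because the optimum is unsettled, we will screen nearby concentrations for aggregation and contrast.

The periphery will be assessed separately, since neither carbon support nor a 2 Å core guarantees intact particles. Any missing segment will prompt a fresh preparation with more sucrose, with both maps calculated from equal particle numbers and filtered to about 6 Å. Density that returns will be treated as evidence of preparation damage. Only regions that stay weak will be considered candidates for real mobility.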